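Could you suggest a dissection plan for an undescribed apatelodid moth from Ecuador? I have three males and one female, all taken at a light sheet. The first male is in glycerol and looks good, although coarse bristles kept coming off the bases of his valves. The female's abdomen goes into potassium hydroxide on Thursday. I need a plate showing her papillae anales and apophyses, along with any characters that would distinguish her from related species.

A quickly cleaned and extended preparation could lead you to describe empty pouches that were full when she was caught, or unequal pouches that differ only in their contents. In Mimallonidae, pouches beside the papillae anales can carry loose setae, apparently acquired from the male, and simply extending the segments can push most of them out. That loss is known from just one female and may not apply to your family. However, your male sheds bristles and you have no second female, so document her before extending anything.

1. Photograph the loose bristles at the male's valve bases, in any membranous pockets and in his glycerol, handling them as little as possible.
2. Ease the macerated female into clean dilute ethanol, using a dish and tools that have not touched the males.
3. While she is still retracted and submerged, take publication-quality focus stacks from above and below. Lift away only obstructing scales, and do not brush, squeeze or flush. This step matters most.
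4. Note where any pouches lie and how full they are, specifying the animal's left and right.
5. Under the microscope, brush the soft segments slowly rearward to extend them. Put whatever escapes into a labeled microvial for each side.
6. Retake both views and compare them with the originals for losses. If you have found neither pouches nor lodged material, finish as usual.
7. Compare recovered setae with his and her own for length, thickness and shape. Look for sockets inside the pouches, and inspect both walls before claiming asymmetry.
8. Clean, stain lightly and photograph the anatomy, sparing any sacs on the apophyses. Keep her in glycerol with the saved material.

Describe structures and contents separately, and publish both states if they differ. Matching bristles would suggest transfer during mating, but would not establish their function, her number of matings or that these moths are one species.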